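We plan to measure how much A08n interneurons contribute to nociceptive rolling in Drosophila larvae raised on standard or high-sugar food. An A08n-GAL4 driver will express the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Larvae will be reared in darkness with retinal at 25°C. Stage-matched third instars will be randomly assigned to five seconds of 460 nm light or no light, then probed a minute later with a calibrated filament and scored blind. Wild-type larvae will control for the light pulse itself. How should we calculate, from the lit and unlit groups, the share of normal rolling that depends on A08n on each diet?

If U and L are the proportions rolling in the unlit and lit groups, the obvious estimate for each diet is (U − L)/U. For that to be a share of normal rolling, I need the lit larvae to be silenced and the unlit larvae to be normal.

Aion stays open for many minutes, so the one-minute delay is fine. Retinal is supplied, randomization and blinding protect the comparison, and the wild-type larvae will reveal any effect of the blue pulse itself. Incomplete silencing would make the estimate conservative.

I am less sure of the unlit baseline. A 20xUAS construct with enhanced trafficking should put a great deal of channel in the membrane throughout development. Even slight dark conductance, or the burden of expression, could then impair A08n before any pulse. A bistable channel also accumulates activation from weak light, including the illumination used for probing. I don't know that Aion leaks in these neurons, but dark rearing cannot exclude it, and comparing lit with unlit wild types doesn't test it.

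The consequence could be large. Suppose normal larvae rolled 80% of the time, unlit Aion larvae 50% and lit ones 40%. The formula would give 20%, although half of normal rolling had been lost. If diet changed expression or excitability, this could also masquerade as a dietary difference in A08n's contribution. Unlit wild types offer a rough check, but genetic background also affects rolling.

Using the two groups alone therefore risks understating the share. I would add background-matched driver-only and effector-only larvae on each retinal-supplemented diet, and probe everything under dim far-red light. If unlit Aion larvae match those controls, I would use (U − L)/U, first dividing L by the wild-type lit-to-unlit ratio if the pulse has an effect. If they roll less, that formula measures only the acutely suppressible share of the remaining rolling, and I would not report it as a share of normal rolling.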